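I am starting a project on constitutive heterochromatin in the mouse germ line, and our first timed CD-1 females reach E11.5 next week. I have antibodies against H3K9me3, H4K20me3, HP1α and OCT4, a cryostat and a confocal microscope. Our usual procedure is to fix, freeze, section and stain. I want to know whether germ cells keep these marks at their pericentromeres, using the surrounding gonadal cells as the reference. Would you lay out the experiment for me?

Add a second fixation after sectioning. Without it, germ cells at this age can seem to have lost marks that are merely reduced. Your somatic reference will stain normally either way, so it cannot warn you.

1. Select embryos with 44–47 somites. Keep some gonads fresh, and fix the others for three hours in ice-cold 4% paraformaldehyde. Prepare cryosections, because H3K9me3 is unreliable in paraffin.
2. Thaw the slides and remove the embedding medium with PBS.
3. **Post-fix for 30 minutes at 37 °C**, reasonably in 4% paraformaldehyde again, and rinse briefly in PBS. Give one comparison slide ten minutes at room temperature, which is too little and will expose any dependence on fixation.
4. Skip heat retrieval, since cryosections stain without it. Block for 30 minutes at room temperature in PBS containing 2% BSA and 5% donkey serum.
5. Incubate overnight at 4 °C with anti-OCT4 and the antibody to each mark, then apply secondary antibodies and DAPI.
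6. Pool the fresh gonads, dissociate them in a trypsin-like enzyme for six minutes at 37 °C, and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain these spreads.
7. With identical imaging settings, compare the cell types for mean intensity over whole nuclei and over above-background regions coinciding with dense DAPI. Faint DAPI foci alone prove nothing, because germ cell pericentromeres cluster less.

Call a mark lost only when post-fixed sections and spreads agree. You should find H3K9me3 retained with some reduction, and H4K20me3 clearly lower but present. Treat HP1α cautiously, as post-fixation restores it only partly and spreading can extract it. The section evidence is thin and the mechanism unproven, so your comparison slide is worth the effort.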